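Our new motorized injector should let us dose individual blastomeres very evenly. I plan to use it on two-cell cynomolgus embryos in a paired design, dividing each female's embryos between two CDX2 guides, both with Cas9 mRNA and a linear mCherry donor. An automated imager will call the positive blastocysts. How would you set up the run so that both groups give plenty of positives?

Use the injector on zygotes. Unlike mouse embryos, cynomolgus embryos give a much lower CDX2 knock-in share when injected at two or four cells, even when every blastomere is dosed. Also knock down POLQ in both groups, for an expected gain of about 25 percentage points. Keep your pairing, and supplement each mix with 100 ng/µl CasRx mRNA and four POLQ guides at 50 ng/µl each. Set the instrument to deliver 1–3 pl, and start six hours after sperm injection, as soon as you have confirmed two pronuclei.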